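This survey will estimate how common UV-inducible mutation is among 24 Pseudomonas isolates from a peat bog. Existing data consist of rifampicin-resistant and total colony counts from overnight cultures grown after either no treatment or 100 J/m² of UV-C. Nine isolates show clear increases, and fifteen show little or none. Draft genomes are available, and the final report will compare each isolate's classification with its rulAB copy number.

Classification of the fifteen will await lower-dose testing, because heavy mortality can erase a response regardless of rulAB copy number. Scoring them now could mistake sensitivity for missing Pol V activity.

Replicate cultures of all isolates will receive 0, 2, 5, 10, 20 and 100 J/m², with survival sampled before overnight recovery in darkness. Induction will equal the median resistant fraction at each dose divided by that at zero. This range is provisional and will be extended downward wherever 2 J/m² kills heavily or induces most. Negative classifications will require good survival at low doses.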